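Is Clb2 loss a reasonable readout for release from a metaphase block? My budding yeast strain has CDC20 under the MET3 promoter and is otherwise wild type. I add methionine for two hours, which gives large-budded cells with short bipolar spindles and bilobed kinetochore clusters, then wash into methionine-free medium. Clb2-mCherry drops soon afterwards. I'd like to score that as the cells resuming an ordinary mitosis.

That reading is fine. The case to worry about is release from prolonged microtubule depolymerization, when cells often start degrading Clb2 before all their kinetochores have been recaptured. You stopped yours by withholding Cdc20, with spindles intact and kinetochores able to attach throughout. Removing methionine simply restores the missing APC/C activator.

Smooth each cell's background-subtracted Clb2 signal, mark where the sustained drop begins, and report the time since washing. Remember that this interval includes the time needed to make new Cdc20.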